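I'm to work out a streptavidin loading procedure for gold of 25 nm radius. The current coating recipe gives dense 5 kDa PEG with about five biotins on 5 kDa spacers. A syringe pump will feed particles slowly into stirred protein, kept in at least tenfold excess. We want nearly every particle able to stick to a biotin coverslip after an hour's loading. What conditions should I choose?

Bridging into aggregates comes to mind first, but slow feeding into that excess should keep it rare. I'm more interested in the fact that the sites project no further than everything around them. A binder can only use what is exposed, so a crowded surface can behave as if it had hardly any sites. Some antibody fragments bind isolated subunits of HIV's envelope protein yet fail on the closed assembly, probably because adjacent subunits are in the way.

For me, the adjacent material is plain PEG. If I chose a dose from solution kinetics, I'd get far less loading than calculated and hand over mostly inactive gold.

In this equal-length coating, streptavidin associates at something like 10²–10³ M⁻¹s⁻¹, with burial the likely reason. Using occupancy = 1 − exp(−kCt), an hour at 20 nM fills about 1–7% of sites, even if that is a hundredfold excess. So I'll change the background to 3 kDa, keep the 5 kDa spacers, and try 20, 200 and 2,000 nM. After washing and matching particle concentrations, I'll measure initial capture rates, subtract a blocked coverslip's rate, and check that transport isn't limiting. I'll pick a dose on the plateau. If the coating can't change, I'll start near 2 µM and test against the short-background reference.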